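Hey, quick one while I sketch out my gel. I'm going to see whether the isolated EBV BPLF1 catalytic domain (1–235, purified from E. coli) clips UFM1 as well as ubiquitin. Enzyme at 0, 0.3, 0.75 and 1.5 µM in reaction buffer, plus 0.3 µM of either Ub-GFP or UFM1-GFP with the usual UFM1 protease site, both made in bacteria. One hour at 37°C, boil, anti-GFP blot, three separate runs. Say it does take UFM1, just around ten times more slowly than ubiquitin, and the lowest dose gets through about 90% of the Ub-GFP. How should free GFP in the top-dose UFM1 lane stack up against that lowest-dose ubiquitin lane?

The thing to allow for is that 90% cleavage is well past the linear part of the reaction. Treating substrate loss as roughly first order, your lowest ubiquitin dose gives kt = −ln(0.1), or 2.3. Five times the enzyme at a tenth of the rate gives kt = 1.15 for UFM1, which is about 68% cleaved.

That assumes rate scales with enzyme. Since enzyme matches or exceeds substrate here, tight binding could flatten the dose response. A half-saturating concentration near 1 µM would bring cleavage down to roughly half, but a poor, noncognate substrate is more likely to bind weakly, so I wouldn't expect much flattening. Your lower UFM1 doses will show it either way, as they should give about 21% and 44% cleavage.

Both substrates release essentially the same GFP, so with equal loading and an unsaturated blot you can compare those bands directly. Sketch the top-dose UFM1 free GFP band at roughly three-quarters the intensity of the lowest-dose ubiquitin band, about 0.20 versus 0.27 µM product. They'll look fairly similar by eye, and the clearer difference will be the uncut fusion, with about 30% left for UFM1 against 10% for ubiquitin.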